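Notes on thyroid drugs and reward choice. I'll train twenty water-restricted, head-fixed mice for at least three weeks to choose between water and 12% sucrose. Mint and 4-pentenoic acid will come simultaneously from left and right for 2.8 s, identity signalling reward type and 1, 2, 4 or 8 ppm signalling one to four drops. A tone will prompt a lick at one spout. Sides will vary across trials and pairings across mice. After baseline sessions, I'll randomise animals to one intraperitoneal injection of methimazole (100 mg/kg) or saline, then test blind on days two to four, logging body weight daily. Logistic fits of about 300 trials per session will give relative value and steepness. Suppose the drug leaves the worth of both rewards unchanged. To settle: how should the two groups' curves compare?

I can read value from these curves only if the mice can still smell the offers. Could 1 ppm be too faint? In trained, intact mice that seems unlikely, and baseline sessions would expose it in both groups.

Methimazole worries me much more. Besides inhibiting thyroid peroxidase, it is bioactivated in the olfactory mucosa, and a single 100 mg/kg injection destroys most of a mouse's olfactory epithelium within a day or two. Regeneration takes weeks, so days two to four fall at the worst point, while stored hormone should limit any thyroid effect. I doubt that trigeminal sensation at these concentrations could convey identity, amount and side.

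So I expect the curves to differ even with reward worth unchanged. Saline mice should reproduce baseline, while treated mice should give nearly flat curves, around chance or dominated by side bias, perhaps with more omissions. Steepness will collapse, and relative value, a ratio involving a near-zero slope, will be unstable and uninterpretable. Body weight won't reveal the cause. To study thyroid effects, I'd use visual or auditory cues, or a thyroid manipulation that spares the nose, and verify odour discrimination and hormone levels.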